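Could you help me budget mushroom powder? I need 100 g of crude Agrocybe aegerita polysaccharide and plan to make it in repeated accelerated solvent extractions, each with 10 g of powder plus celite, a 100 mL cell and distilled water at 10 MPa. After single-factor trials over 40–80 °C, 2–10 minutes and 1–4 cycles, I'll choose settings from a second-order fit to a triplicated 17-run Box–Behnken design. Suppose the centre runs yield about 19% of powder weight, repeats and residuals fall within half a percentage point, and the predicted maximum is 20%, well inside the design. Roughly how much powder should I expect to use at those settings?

At a 20% yield, each 10 g extraction gives 2 g of crude polysaccharide, so 100 g takes 50 extractions and 500 g of powder.

Could the quadratic be overstating the yield enough to upset that budget? It would need to be wrong by several percentage points. Your optimum lies well inside the tested region, the repeats and residuals are within half a point, and the prediction is only one point above what you measured directly at the centre. Even if the predicted gain vanished entirely, 19% would require about 526 g, or 53 extractions. That is only about 5% more powder, so model error makes little practical difference.

The optimisation itself is a separate expense: 17 runs in triplicate use 510 g, plus 10 g for each single-factor run.

For production at the chosen settings, with the same powder and recovery procedure, expect to use roughly 500 g over about 50 extractions. Setting aside 550 g gives you a sensible margin.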